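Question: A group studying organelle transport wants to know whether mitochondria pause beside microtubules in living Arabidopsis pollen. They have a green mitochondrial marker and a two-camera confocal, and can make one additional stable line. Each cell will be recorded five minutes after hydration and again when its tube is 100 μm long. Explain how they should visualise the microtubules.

Model answer: The design compares proximity to a structure at two stages, so the structure must be detectable at both. A reporter whose performance changes with the cell's state turns a difference in visibility into an apparent difference in biology.

The customary choice, fluorescent tubulin, carries that risk. Some fusions label Arabidopsis tubes yet remain largely diffuse in grains, possibly because too little enters the polymer. Pauses in grains would be scored as far from any microtubule, suggesting falsely that the association begins at germination. EB1 fusions can also fail, and would at best mark growing ends.

The group should use LAT52::mCherry-MBD, in which the fluorophore precedes the MAP4 microtubule-binding domain, since this can label both stages. They should transform wild type, select moderate fluorescence, obtain homozygotes and cross in the mitochondrial marker. Marker performance differs between laboratories, so they must compare their own grains and tubes with wild-type pollen stained for β-tubulin, rejecting lines with excess bundles. Germination, growth and fertility should be normal, but cannot replace staining, because tubes grow almost normally without microtubules. Lastly, they should confirm that the red filaments disappear after about 15 minutes in 1.5 μM oryzalin.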